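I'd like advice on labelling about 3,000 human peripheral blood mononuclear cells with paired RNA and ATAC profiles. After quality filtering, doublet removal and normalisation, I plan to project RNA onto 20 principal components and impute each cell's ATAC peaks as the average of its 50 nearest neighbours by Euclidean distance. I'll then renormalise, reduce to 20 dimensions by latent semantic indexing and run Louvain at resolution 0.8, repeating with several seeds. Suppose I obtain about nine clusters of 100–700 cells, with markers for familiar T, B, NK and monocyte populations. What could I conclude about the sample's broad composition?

My first question is whether averaging over 50 neighbours could decide which populations appear. Too few neighbours would leave sparse ATAC profiles noisy, while too many would mix different cells. To erase a major lineage, though, the neighbourhoods would have to cross its boundary routinely. The smallest cluster here has about 100 cells, twice the neighbourhood size, and B cells, monocytes and T cells are widely separated in RNA space. Most neighbours should therefore share a lineage. I would expect some blurring between NK and cytotoxic T cells, and populations of only a few dozen cells could be absorbed, but neither would overturn the broad picture. Changing seeds doesn't test this, although rerunning with roughly 20 and 80 neighbours would show which finer boundaries move.

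I also notice that the ATAC profiles are built from RNA neighbourhoods. The resulting clusters will partly reproduce RNA structure, and smoothing will make them look sharper than the raw data warrant. That would matter a great deal for claiming that chromatin independently confirms the groups. It matters little for naming them, provided I read coherent markers in the measured RNA, such as CD3D for T cells, MS4A1 for B cells, GNLY and KLRD1 without CD3 for NK cells, and LYZ for monocytes.

I would conclude that the sample contains the familiar T, B, NK and monocyte populations, and that this workflow is adequate for labelling them. Summing clusters within each lineage gives approximate proportions among the cells that survived preparation and filtering. Several of the nine clusters probably represent subdivisions, such as naive and memory T cells or classical and non-classical monocytes, which I would name where markers support them. I wouldn't treat nine as the exact number of cell types, or take a missing dendritic cell cluster as evidence that those cells are absent.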